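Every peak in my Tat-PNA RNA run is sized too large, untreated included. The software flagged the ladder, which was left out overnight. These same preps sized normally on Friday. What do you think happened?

Your ladder most likely degraded overnight, and your RNA is probably fine. The software sizes everything against that ladder. If its longer fragments have disappeared or breakdown products are picked as peaks, it can assign large sizes to faster-running species, making every sample look too long. The ladder flag, the shift in untreated samples and Friday's normal result all fit, and give you no reason to blame the Tat-PNA.

Discard that aliquot and rerun with a fresh one from the freezer, denatured as the kit directs and kept on ice. One untreated and one treated prep are enough to confirm it, though you may as well load everything if it costs the same chip. For E. coli, 16S and 23S should return to about 1,500 and 2,900 nucleotides, or wherever they ran on Friday.

Meanwhile, compare the two ladder traces for missing, smeared or mislabelled peaks. If the real peaks are all present, correcting their assignment may rescue the sizing. Don't rely on this run's concentrations or integrity scores, since those can also depend on the ladder.

If a fresh ladder gives the same shift, check that the lower marker is correctly identified in each lane, then try fresh gel and dye at room temperature. There's no need to extract again while the ribosomal peaks remain sharp.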